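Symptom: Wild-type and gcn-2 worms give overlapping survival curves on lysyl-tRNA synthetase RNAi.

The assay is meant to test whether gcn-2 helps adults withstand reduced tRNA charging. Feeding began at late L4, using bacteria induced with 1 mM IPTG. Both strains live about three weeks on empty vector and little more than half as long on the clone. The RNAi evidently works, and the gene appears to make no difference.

Likely cause: The knockdown may be too severe for any protective response to help. Wild type then loses its advantage, so overlapping curves cannot exclude a role for gcn-2.

Remedy: Weaken induction before adding more worms.

1. Test 0.25 and 0.1 mM IPTG beside the original condition, with constant induction time and bacterial density. Lower the plate IPTG too, starting at the culture concentration.
2. Judge each dose by wild-type survival, aiming for 80–85% of the empty-vector lifespan. This clone can remain too harsh at 0.25 mM, so keep diluting if necessary.
3. Repeat with both genotypes, ideally at two doses, and induce the vector controls identically.
4. Apply a log-rank test to the treated curves. Also compare fractional losses, each being 1 − (treated mean lifespan / control mean lifespan).
5. Use qRT-PCR to rule out unequal silencing.

Limits: No optimal concentration is established, and a dose chosen for another clone may not transfer. If lifespan stops responding in both strains, raise the IPTG again.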